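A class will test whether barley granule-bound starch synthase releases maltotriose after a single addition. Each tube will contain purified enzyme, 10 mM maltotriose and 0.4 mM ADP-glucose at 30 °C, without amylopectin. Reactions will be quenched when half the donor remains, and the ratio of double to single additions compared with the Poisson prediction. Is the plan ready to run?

Reshuffling of lengths by the reverse reaction is a concern after the donor is exhausted, but these tubes are stopped well before that.

The Poisson comparison does assume that a growing chain reacts at the same rate whatever its length, and it misleads when products reach a size that the enzyme treats differently. For this enzyme that size is eight glucose units, where activity roughly triples and elongation appears to become processive. A seven-unit acceptor would therefore give excess double additions even if every chain were released.

For that error to arise, chains have to reach the boundary. Here only 0.2 mM glucose is shared among 10 mM acceptor, or one addition per fifty chains. Practically all products will have four or five units, within the range where rates are nearly constant, and the question concerns maltotriose alone.

The plan is ready. Use the Poisson prediction as intended, expecting about 1% of products to carry a second addition if the enzyme lets go each time.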